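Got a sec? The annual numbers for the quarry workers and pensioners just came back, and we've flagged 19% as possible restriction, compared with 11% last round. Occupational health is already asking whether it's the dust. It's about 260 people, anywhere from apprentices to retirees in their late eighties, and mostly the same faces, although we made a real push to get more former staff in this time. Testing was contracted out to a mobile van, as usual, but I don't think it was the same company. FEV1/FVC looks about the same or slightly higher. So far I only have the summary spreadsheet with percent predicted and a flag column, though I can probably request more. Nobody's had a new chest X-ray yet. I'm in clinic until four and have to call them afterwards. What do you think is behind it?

My best bet is that the new contractor used different predicted values or a different flagging rule. Moving from the old European (ECSC) equations to GLI raises predicted FVC, so the same lungs score worse. Flagging below 80% predicted instead of the lower limit of normal also catches many healthy older people. Either could account for your roughly 20 extra flags.

Next is the recruitment push, since former staff are older, and some may have left because of their chests. Third is technique, as blows stopped early lower FVC and raise the ratio. A spirometer reading low would reduce both volumes and leave the ratio alone. Dust is less likely to cause such a jump in one round, but silicosis remains possible, particularly among the newcomers.

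If you get ten minutes, sort the spreadsheet by FVC percent predicted. A clean break in the flags at 80% gives away the rule. Then, if you have last round's list, compare flag rates in people tested both times. If the rise disappears, it's recruitment.

Ask both contractors today for FEV1 and FVC in litres, age, sex, height, equations, ethnicity settings, flagging rule, quality grades, traces and calibration logs. If returners' litres have fallen by only about 30 mL a year, rescore both rounds with the same GLI equations and lower limit, and the gap should largely close. If nearly everyone has dropped further, check the traces and calibration, and retest about 20 people independently. Losses concentrated in the dustiest jobs would point to exposure.

At four, I'd say: "The rise may reflect a change in testing and who attended. We can't rule out dust yet, and we're comparing the raw measurements before drawing conclusions."

Anyone with symptoms, a large fall or heavy silica exposure should have a review and chest X-ray without waiting, as early silicosis often leaves spirometry normal. Those still flagged on a good repeat need imaging, lung volumes and gas transfer.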